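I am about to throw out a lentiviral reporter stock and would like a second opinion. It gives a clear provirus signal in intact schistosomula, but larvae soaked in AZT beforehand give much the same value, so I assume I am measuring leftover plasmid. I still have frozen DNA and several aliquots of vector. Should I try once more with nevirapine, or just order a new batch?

Keep the stock for now. Matching values are what you should expect from these larvae, even after real integration. Nevirapine will not settle it, since it can also leave the signal unchanged despite needing no activation. The worms may exclude or expel drugs, but that is untested, and the observations behind this advice are few.

Instead, DNase-treat an aliquot and inactivate half for two hours at 65°C. Dose larvae equally, then assay early and late cDNA after 24–48 hours. The heated half should give almost nothing. It should also fall well below active vector in retrotransposon-anchored provirus qPCR with two independent anchor sets.

Then sequence junctions from your frozen DNA. Look for the vector end attached to 30 or more uniquely mapped worm bases at mapping quality 30. Collapse duplicates and sites within 250 bases, and tally separately the few where the long terminal repeat's final CA touches host sequence.

Loss of signal on heating, together with authentic junctions, supports transduction whatever AZT does. Suspect plasmid or unintegrated DNA if either test fails.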